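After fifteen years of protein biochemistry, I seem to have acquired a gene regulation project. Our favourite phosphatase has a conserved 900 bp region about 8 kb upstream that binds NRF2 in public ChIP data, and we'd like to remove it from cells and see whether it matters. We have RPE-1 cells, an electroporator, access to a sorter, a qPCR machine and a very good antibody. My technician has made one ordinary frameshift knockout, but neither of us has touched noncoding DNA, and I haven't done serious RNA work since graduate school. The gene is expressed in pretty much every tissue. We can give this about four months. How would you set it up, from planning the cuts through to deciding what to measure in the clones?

I'd delete it with two flanking Cas9 RNPs. Use CRISPOR to choose two independent guide pairs, cutting 50 to 200 bp outside the region. Electroporate 200,000 cells with about 50 pmol Cas9 and 60 pmol total sgRNA, alongside a non-targeting control.

Confirm deletion by PCR after three days, then sort single cells into three plates per pair. Genotype with flanking and internal PCRs (inversions can hide), and sequence the junctions. Allow two months to get three homozygous clones per pair, plus control clones.

Measure protein and mRNA both untreated and after NRF2 activation (5 µM sulforaphane, 6 hours for RNA, 24 for protein), since the element may only matter under stress. Use exon-spanning primers, two reference genes and NQO1 as the induction control. Blot the edited pools too, for an early answer without clonal variation.

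If PolyASite shows alternative 3′UTRs, add primers specific to the long form and measure its ratio to total mRNA, using DNase-treated RNA. Some enhancers shift poly(A) site choice while barely changing total mRNA or protein.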